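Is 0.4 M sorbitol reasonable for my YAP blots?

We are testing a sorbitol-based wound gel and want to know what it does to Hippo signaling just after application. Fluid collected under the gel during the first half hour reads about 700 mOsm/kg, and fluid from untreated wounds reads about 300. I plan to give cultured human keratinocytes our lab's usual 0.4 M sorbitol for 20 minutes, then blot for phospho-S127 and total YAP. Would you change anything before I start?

Best answer: A blot like this records how cells respond to the particular osmotic step you impose, and the size of that step can set the direction. At 0.2 M sorbitol and above, LATS raises inhibitory YAP phosphorylation. At about 0.1 M for 20 minutes, phosphorylation instead falls, through OXSR1 and apparently without NLK, and target gene expression rises. A customary dose therefore misleads when the tissue sees only a mild rise, such as the roughly 100 mOsm/kg in mouse colon regenerating after DSS colitis.

Your step is 700 minus 300, or 400 mOsm/kg, which corresponds to about 0.4 M sorbitol. Your usual dose already matches the exposure, so go ahead.

Replace the medium with medium containing 0.4 M sorbitol, give controls a plain medium change, and lyse both at 20 minutes. Expect more phospho-S127 relative to total YAP. Results on osmotic control of YAP are mixed between labs, so confirm that direction in independent keratinocyte cultures plated at the same density.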